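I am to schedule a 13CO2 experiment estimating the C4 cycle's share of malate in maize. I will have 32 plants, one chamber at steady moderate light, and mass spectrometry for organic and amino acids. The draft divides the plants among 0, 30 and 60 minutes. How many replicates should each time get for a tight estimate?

Before counting replicates, I should ask what they would average. These endpoints sum everything that ever responds, and any unwanted contributor raises every replicate alike. It reminds me of measuring enzyme by total protein, where misfolded molecules probably get counted as catalysts however carefully one reads the absorbance.

Here the extra material would be non-photosynthetic malate, which probably labels over minutes. I could spend every plant narrowing the interval around an overestimate. The evidence varies between labs, so I need to see the gap in our own leaves.

The plateau is only an upper bound, and most plants belong earlier. I'll put five each at 0, 5, 10, 15 and 20 s. Three go at two minutes, to confirm that aspartate, my clock for the cycle, is mostly labelled, and two each at 30 and 60 minutes. I'll regress percent unlabelled malate on percent unlabelled aspartate across the 25 early samples, then compare 100 minus the intercept, and its confidence interval, with the plateau estimate.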